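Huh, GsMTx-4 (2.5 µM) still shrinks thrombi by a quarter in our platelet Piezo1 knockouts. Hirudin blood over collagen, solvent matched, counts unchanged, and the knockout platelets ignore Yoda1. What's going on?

That remaining quarter is almost certainly independent of platelet Piezo1, since the lost Yoda1 response argues against incomplete deletion. In order of likelihood:

1. GsMTx-4 is partly inhibiting P2X1, the ATP-gated channel that supports thrombus growth in whole blood. Compare 1 µM NF449, a P2X1 antagonist, with NF449 plus peptide in knockout blood. If the peptide adds nothing, P2X1 is the likely explanation. Mouse platelets may differ from human, so test both drugs against 10 µM α,β-methylene ATP in a calcium assay with apyrase and external calcium.
2. It is affecting another platelet target or the membrane itself. Test unstirred, washed knockout platelets with submaximal CRP and thrombin. Inhibition there shows an effect needing no flow.
3. It is inhibiting red cell Piezo1, which your knockout retains, and reducing ATP release, an effect NF449 could also mask. Pretreat and wash the red cells before reconstituting, bearing in mind that the peptide washes out, or more decisively use Piezo1-deficient red cells.

Start with NF449, then run wild type and knockout together at 0.5 to 5 µM peptide. Only the extra inhibition in wild type is attributable to platelet Piezo1.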